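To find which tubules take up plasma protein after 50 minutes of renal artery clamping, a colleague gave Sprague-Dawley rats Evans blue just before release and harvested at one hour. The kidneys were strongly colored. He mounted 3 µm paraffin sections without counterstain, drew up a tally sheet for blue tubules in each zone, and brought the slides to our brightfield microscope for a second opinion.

His tally could miss widespread leakage, because escaped dye can be invisible in thin sections even without counterstain. He should immunostain neighboring sections for albumin, with peroxidase quenching and no-primary and chromogen-only controls. He should then report the percentage of tubules per zone with luminal or diffuse cytoplasmic staining, excluding vessels and small droplets. The dye still shows gross leak in the whole kidney, and blue red cells identify blood delivered during reperfusion. Evidence for this mismatch is slim, but viewing his two sets of slides together will test it.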